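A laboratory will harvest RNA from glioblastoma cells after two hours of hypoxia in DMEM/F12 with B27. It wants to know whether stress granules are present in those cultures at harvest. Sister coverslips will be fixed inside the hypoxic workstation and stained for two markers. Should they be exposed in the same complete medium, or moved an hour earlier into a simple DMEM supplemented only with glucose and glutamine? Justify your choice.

Loss of granules on reoxygenation is no concern, since fixation takes place inside the workstation.

Applying a stress in growth medium does raise another issue, because ordinary nutrients can damp the response. DMEM/F12 contains pyruvate, which can prevent hypoxic granules in glioblastoma cells. Anyone asking whether the cells are capable of forming them should withdraw it about an hour beforehand, or risk a false negative.

Here, however, the question is whether granules exist in the particular cultures that supply the RNA. If pyruvate suppresses them on the coverslips, it also suppresses them in the harvested dishes, and a negative is the true answer. Changing medium could create granules that the harvested cells never had.

The coverslips should therefore stay in complete medium, share the same exposure, and be fixed at harvest time. The laboratory should report the percentage of positive cells and state the medium, including its roughly 0.5 mM pyruvate.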